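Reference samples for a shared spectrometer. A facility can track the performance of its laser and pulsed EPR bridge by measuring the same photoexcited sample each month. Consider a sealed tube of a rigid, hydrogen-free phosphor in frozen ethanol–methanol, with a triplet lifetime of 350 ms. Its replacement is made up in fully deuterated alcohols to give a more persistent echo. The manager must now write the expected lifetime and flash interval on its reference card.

The replacement needs its own lifetime measurement. Frozen solvent helps deactivate even hydrogen-free triplets, and deuteration can weaken that route. Against a total rate near 3 s⁻¹, a change approaching 1 s⁻¹ is substantial, so copying the old card could make a healthy instrument seem faulty.

Allow for a lifetime roughly a third longer, rounded up to 0.5 s. Flash every 4 s, follow the echo for at least 2.5 s, and fit the slow tail after the spins thermalize. Because the allowance is poorly established, enter only the fitted lifetime, with an interval five times as long.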